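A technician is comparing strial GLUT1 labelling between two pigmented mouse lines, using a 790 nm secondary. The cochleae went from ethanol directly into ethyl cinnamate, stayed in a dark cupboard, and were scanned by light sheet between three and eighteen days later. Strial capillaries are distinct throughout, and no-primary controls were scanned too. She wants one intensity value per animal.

Measured brightness is the sum of antibody signal, baseline background and anything gained during storage. That third contribution arises when cochleae spend over a week or two in dibenzyl ether, where strial fluorescence at 647 and especially 790 nm can overtake intact labelling.

These ears were cleared and kept in ethyl cinnamate, in which signal and background hold for several weeks. Eighteen days fits that span, and the target is visible despite pigment. Therefore, labelling equals mean strial intensity minus the control strial mean. She should average ears within animals and compare the lines as usual, pooling all scanning dates.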